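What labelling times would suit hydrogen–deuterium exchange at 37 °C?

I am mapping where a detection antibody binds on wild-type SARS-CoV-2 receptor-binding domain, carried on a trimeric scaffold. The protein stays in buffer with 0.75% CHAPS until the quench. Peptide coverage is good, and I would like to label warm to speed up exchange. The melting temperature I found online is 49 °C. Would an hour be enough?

A melting temperature belongs to a protein and its buffer together. This trimer's is about 49 °C without detergent and about 37 °C with 0.75% CHAPS, so you would be labelling a half-unfolded population. Label near 25 °C and extend the time course instead. First run a tryptophan fluorescence melt in your labelling buffer, with and without CHAPS, and stay below the onset, roughly 10–12 °C under the midpoint. CHAPS is the probable but unproven cause, and detergents can shift melting either way, so remeasure whenever the protein or detergent changes.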